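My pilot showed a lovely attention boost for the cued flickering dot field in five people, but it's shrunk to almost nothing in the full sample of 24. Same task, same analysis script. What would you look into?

My best bet is that the pilot overestimated the effect. Five people give a very noisy estimate, and the lucky pilots are the ones we follow up. Plot everyone's effect in testing order, with a confidence interval excluding the pilot participants. If those five sit within the overall spread, chance is explanation enough.

I'd then check three things, in this order:

- The new participants may not have followed the cue, since pilots are often practised, motivated colleagues. Compare behavioural cueing benefits. If they've shrunk or accuracy is at ceiling, add practice and staircase difficulty to about 75 to 80% correct.
- The pilots may have looked at the cued field, inflating its response. Check eye tracking or EOG by cue, and rerun without the gaze shifts.
- The recordings or display may have changed. Compare signal-to-noise at the tag frequency across dates. A sudden drop calls for checking the refresh rate, photodiode timing and electrodes.

If those pass, trust the 24. That sample gives 80% power for a standardized paired effect of about 0.6, so a smaller boost could still be there. For another attempt, make the fields compete more strongly, for example by overlapping them, preregister the electrodes and time window, and plan for the smallest effect you care about. Detecting 0.4 takes about 52 people.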